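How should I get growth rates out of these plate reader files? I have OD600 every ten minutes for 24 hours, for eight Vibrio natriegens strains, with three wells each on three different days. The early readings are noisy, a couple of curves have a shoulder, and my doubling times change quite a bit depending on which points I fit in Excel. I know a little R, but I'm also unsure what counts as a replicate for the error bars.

Fit a sliding window to log-transformed OD, using identical rules for every well. In R, all_easylinear in the growthrates package does this. Subtract the medium blank, keep readings from roughly 0.02 to 0.2, and start with five-point windows. Doubling time is ln(2) divided by the steepest natural-log slope.

Plot every fit, and check that four or six points give similar answers. Fit before any shoulder, which often reflects a nutrient switch or oxygen limitation.

Your replicates are the days. Average each day's three wells, then show the three daily values with their mean and SD (n = 3). Compare strains with lm(rate ~ strain + factor(day)).

V. natriegens can double between your readings, so if too few points qualify, rerun with a smaller inoculum, reading every two minutes.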